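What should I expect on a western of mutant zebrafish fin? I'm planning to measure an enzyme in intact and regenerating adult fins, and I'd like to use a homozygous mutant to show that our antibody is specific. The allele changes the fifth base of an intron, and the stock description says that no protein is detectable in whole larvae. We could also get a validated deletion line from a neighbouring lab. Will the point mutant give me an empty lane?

Most people would trust the stock description and blame the antibody for any band. That could cost you a good antibody, because the description covers one assay on larvae, and your allele leaves every coding exon intact.

In mice, a splice-donor mutant reported to lack its protein in macrophages can still show it in embryonic fibroblasts, even unstimulated ones. Some transcripts probably still yield protein despite the damaged site. For your fish this is only a risk, and plenty of splice mutants are effectively null, so you can't predict the lane yet.

Borrow the deletion line and blot intact and regenerating fin from both mutants alongside serial dilutions of wild-type fin. Use a total-protein antibody that binds outside any exon likely to be skipped.

A band in all three genotypes points to cross-reactivity, so try a different antibody. A band confined to wild type means you can use the point mutant, quoting your detection limit. If the point mutant has a band missing from the deletion, treat it as leaky and make the deletion your control.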